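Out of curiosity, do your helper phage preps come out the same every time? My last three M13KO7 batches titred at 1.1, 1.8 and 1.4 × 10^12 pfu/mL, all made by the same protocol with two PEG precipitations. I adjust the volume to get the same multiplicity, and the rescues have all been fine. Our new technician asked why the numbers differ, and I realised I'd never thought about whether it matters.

No, helper preps always vary a little, and yours are very consistent. A range of 1.1 to 1.8 × 10^12 pfu/mL is less than twofold, and since you adjust the volume and the rescues work, there is nothing to fix.

You can tell your technician that the differences come from three ordinary sources:

- The titration itself is imprecise. A count of 100 plaques carries about 20% uncertainty either way at 95% confidence, and a long dilution series adds pipetting error. Titring one tube on three different days could give you much the same spread.
- Cultures never grow identically. Small differences in cell density at infection, aeration and harvest time all affect the yield.
- PEG recovery varies. You lose a slightly different amount each time you drain and resuspend a pellet, and you do that twice.

It matters little because helper is added in excess, usually at 10 to 20 phage per cell. At that level, a modest error barely changes the fraction of cells infected. The state of the cells counts for more, so keep infecting at an OD600 of about 0.5 after growth at 37°C, when they have plenty of F pili.

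I'd only look into a batch if it came out five to ten times lower than usual, if titres fell steadily over successive preps, or if rescue yields dropped. In that case, first titre it again on fresh cells beside an aliquot of a good batch, which separates a poor prep from a poor assay. Otherwise, carry on as you are.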